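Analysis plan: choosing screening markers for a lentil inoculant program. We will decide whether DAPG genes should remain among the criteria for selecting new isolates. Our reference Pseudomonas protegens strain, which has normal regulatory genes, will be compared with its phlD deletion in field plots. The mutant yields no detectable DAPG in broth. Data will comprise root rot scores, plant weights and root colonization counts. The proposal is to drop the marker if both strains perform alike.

The marker decision will require a third strain, an in-frame phlA deletion in the reference background. The phlD mutant retains the enzymes that turn phloroglucinol into DAPG, so equal performance alone could lead us to discard a useful criterion. Protection that survives losing phlD but weakens without phlA is known in one GacA-deficient strain in pasteurized mix. Whether it occurs with intact regulation in field soil must be tested here.

The primary analysis will compare each deletion with the parent in the plots. All three strains will also be assayed for DAPG and pathogen inhibition on potato dextrose agar containing 50 µg/mL phloroglucinol, alongside solvent and compound-only controls.

Reduced protection by both mutants will point to internal synthesis, and the marker will stay. Reduction only without phlA, with feeding rescuing only the phlD mutant, will suggest an external precursor. The marker will then stay while we complement phlA, compare colonization and measure both compounds in plot soil.

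We will drop the marker on this evidence only if neither deletion weakens protection.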